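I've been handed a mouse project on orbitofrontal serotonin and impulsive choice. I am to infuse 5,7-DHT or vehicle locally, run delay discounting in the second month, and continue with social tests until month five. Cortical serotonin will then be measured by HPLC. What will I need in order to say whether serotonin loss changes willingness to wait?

My assay falls months after the choices I care about. In male Lister Hooded rats, orbitofrontal serotonin is heavily depleted at three weeks but can look normal past three months, even after behavioral impairment. That time course needs checking in mice.

I'll add at least five lesioned mice and five shams, operated, fed and trained alongside the rest, and randomly select them for orbitofrontal assay when discounting starts. That checks my procedure, though not each tested mouse. If depletion is weak then, I'll fix the surgery. I won't exclude mice solely for normal month-five values.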